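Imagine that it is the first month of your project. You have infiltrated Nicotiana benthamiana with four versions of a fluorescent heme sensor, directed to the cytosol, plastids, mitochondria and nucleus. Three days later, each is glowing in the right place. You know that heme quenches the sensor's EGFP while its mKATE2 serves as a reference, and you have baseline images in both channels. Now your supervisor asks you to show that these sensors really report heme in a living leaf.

Most of you would float discs on hemin. The trouble is that, without surfactant, you may see nothing, even in the cytosol and even at millimolar doses. Poor uptake is the likely reason, though it is unproven, and surfactants are an untested fix. You could spend months rebuilding a working sensor.

So let the leaf do the work. Feed it the heme precursor 5-aminolevulinic acid, or ALA, at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for a day in darkness. In other discs of the same age, block ALA production for a day with 0, 125, 250 and 500 µM gabaculine.

Divide summed green by summed red, and compare each compartment with its own mock. You want ALA to push the ratio down and gabaculine to push it up, from a baseline unrelated to expression. Look in the cytosol, plastids and mitochondria, because the nucleus hardly moves.

Not every lab sees the same thing, so put a hemin dish beside your ALA dishes and find out for yourselves.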